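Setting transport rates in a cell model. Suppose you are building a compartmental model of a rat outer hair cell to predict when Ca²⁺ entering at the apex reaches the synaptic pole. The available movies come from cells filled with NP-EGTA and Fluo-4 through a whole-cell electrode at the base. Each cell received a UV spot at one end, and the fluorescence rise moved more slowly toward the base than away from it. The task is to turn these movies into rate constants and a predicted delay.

A direct fit would probably overestimate the delay and build in a directional preference that the cell may lack. Whole-cell loading can slow spread about threefold. The likely, though unproven, reason is that NP-EGTA chelates Ca²⁺, and the electrode keeps replenishing it at the base while removing native buffers. Known concentrations cannot compensate for that distortion.

Obtain the model's inputs from unpatched cells. Incubate them for 40 minutes at 37°C in DMEM with 20 µM NP-EGTA AM, 20 µM Fluo-4 AM and 250 µM sulfinpyrazone. Rinse three times in L-15 and image at once at room temperature. Flash either pole with a 5 µm spot, starting near 5 ms and lengthening only until the opposite pole responds. Compute (F − F₀)/F₀, with F₀ the preflash mean, and take speed as the slope of distance against half-rise time.

Give the model separate directional rates only if a difference persists within loading batches at similar amplitudes. Report that the predicted delay still includes some buffering from the loaded cage and dye.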